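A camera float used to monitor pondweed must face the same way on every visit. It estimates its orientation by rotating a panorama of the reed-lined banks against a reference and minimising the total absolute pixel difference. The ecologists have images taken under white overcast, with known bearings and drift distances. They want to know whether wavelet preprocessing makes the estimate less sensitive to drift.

A sideways drift d shifts a reed at range r by up to about d/r radians, so close reeds move most. Where their outlines disagree between images, sky of intensity s is compared with vegetation of intensity v. With N such pixels, the mismatch is approximately

D = N|s − v| + T,

where T collects the remaining differences. For large s, the first term dominates, favouring rotations that align close reeds even when the bearing is wrong.

Wavelet details are local differences, so uniform sky becomes s − s = 0. Beating raw pixels could therefore reflect sky removal alone.

To separate the effects, mask the sky in both images, check that bright water is spared, and set only the masked pixels to zero. Now D = Nv + T, which weakens the silhouettes provided v < |s − v|. Verify that inequality in the photographs.

Compare drift tolerance for raw pixels, zeroed pixels and wavelets at 0.5, 1, 2 and 4°/px. Credit wavelets only where they beat zeroed pixels. That is likeliest at fine resolution, which preserves distant texture, although rankings over water need measuring.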